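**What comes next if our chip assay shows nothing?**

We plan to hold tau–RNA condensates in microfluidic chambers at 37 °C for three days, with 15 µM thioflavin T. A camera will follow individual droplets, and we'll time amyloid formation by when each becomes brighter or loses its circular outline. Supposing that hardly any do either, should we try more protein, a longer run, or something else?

**Best answer**

Your assay has only been assumed to respond to the event you're waiting for. A negative from such an assay has two explanations: nothing happened, or it happened unseen. Pushing the reaction harder addresses only the first.

The second is a real possibility. With at least one prion-like protein, droplets keep their shape and apparent thioflavin T brightness while the sample forms amyloid. Since the cause is unknown, I can't say that tau on a chip will do likewise. If it does, you would be abandoning conditions that already work.

Keep the recipe, therefore, and change the measurement. Put the mixture in a sealed plate at 37 °C and read total fluorescence at 485 nm, exciting at 440 nm, every quarter of an hour from mixing. Subtract an RNA-plus-dye blank. Time any sustained rise by its half-time, midway in signal between fresh condensates and the plateau, and include wells seeded with preformed fibrils, which should get there sooner. Then look for new, unbranched fibrils by negative-stain electron microscopy of fresh and aged samples. Include material recovered from the chip, because its rate may differ from the plate's, and do so even if no droplet has brightened.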